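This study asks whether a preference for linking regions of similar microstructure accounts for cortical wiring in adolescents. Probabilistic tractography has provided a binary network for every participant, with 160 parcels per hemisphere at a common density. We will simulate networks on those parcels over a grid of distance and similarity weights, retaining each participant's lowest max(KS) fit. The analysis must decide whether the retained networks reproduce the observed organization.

Our primary outcomes will be long-edge recovery and the rank correlation of nodal degree. Recovery, the proportion of observed edges also generated, will be reported above 90 mm, with the 30–90 mm and under-30 mm bands shown separately. These outcomes are necessary because max(KS) penalizes length-matched errors more among short edges, although errors among long edges displace hubs more. We will accept the model only if recovery, degree correlation and max(KS) reach the range seen between participants. A low score alone will be read chiefly as agreement in local structure.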